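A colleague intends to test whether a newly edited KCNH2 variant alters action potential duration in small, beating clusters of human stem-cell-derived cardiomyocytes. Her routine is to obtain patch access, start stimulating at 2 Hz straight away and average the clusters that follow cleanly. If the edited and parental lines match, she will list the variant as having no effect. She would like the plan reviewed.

Paced averages come only from imposed beats in clusters that keep up. At 2 Hz, slow repolarisers can drop out. Pacing can also miss a difference that spontaneous beats reveal, probably by firing cells before their voltages drift apart. That miss is known for immature KCNH2 N996I clusters of one background, differing in which allele carries K897T, so her variant needs checking. She should first analyse spontaneous duration, take-off potential and upstroke velocity, allowing for beating rate. She should then pace near 1 Hz, give the fraction captured and report both comparisons before classifying the variant.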